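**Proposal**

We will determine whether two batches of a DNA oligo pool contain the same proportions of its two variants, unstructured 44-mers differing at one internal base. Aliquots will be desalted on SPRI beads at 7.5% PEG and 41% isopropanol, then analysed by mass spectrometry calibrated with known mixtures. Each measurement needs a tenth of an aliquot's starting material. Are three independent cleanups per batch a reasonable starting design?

**Review**

Most readers will ask whether the variants ionise equally, but your calibration mixtures cover that.

I looked harder at your inferring the makeup of a pool from only the part that sticks to beads. Such inferences fail when the components are retained unequally. With short DNA, retention depends steeply on length: 41% isopropanol keeps about 80% of a 58-mer and only 11% of a 37-mer, so a pool of those two would emerge badly skewed.

Your variants, however, are both 44 nt and otherwise almost identical. You will probably lose around 60% of each, but they share a tube, and a common loss cancels from their ratio. What remains is still about four times what the instrument needs. Go ahead with three cleanups per batch at 41%, calculate the ratio within each, and compare the batches against the scatter among replicates.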